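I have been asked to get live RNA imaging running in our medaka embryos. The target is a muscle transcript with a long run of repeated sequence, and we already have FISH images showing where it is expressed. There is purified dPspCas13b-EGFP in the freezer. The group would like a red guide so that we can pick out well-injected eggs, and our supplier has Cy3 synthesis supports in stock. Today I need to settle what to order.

Normally I would use the stocked support, but that puts Cy3 at the 3′ end, on the direct repeat that PspCas13b must recognize. A dye there can wipe out labeling while the eggs still glow red. I will order 5′-Cy3-spacer-repeat-3′-OH and state that the repeat stays unmodified. Any stabilizing chemistry also goes on the 5′ spacer end, although Cy3 alone should help contrast. This rests on limited zebrafish evidence, so I will check it in medaka against unmodified and non-targeting guides, comparing green nuclear spots with FISH.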